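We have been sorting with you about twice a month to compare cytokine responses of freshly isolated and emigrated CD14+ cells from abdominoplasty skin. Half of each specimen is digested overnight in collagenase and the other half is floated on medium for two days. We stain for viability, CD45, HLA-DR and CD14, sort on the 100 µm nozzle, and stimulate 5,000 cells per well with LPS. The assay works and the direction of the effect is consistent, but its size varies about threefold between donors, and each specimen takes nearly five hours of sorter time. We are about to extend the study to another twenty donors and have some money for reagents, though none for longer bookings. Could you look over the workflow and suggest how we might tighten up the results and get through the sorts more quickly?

I would buy a CD1c antibody and CD45 magnetic beads.

Your CD14 gate probably collects different cells in each arm. In healthy dermis, CD14+ CD1c-negative macrophages largely stay in the tissue, while CD14+ CD1c+ dendritic-like cells emigrate, so varying macrophage content could change your effect size. Sort CD14+ CD1c+ cells from both arms, excluding autofluorescent cells and including dim positives against fluorescence-minus-one controls. This split may not hold everywhere, so first digest some floated skin to check that CD1c-negative cells remain there and are scarce among emigrants.

Use the beads to enrich the digest before sorting. Most of your five hours probably goes on stromal cells and debris, so this could cut the time severalfold. Treat with DNase, filter, enrich, and keep your nozzle. Check on one split specimen that CD45 and CD1c staining, recovery and the LPS response are preserved. Emigrants rarely need enrichment, but should be included in that pilot, and beaded routinely if it changes their response. A density gradient is cheaper, though it leaves more stroma.

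Sort only what you need. Triplicates with and without LPS take 30,000 cells, so stop at about 40,000, or sort directly into wells containing medium, which also removes counting and washing errors. Double-positive cells are scarce, so pilot the yield and scale down both arms if necessary.

A threefold spread with a consistent direction is ordinary for human donors, so some will remain. Compare replicate wells in your existing data: if they agree within about 20%, plating and readout are not the main source. Analyse paired log ratios, and use their standard deviation to check that twenty more donors is enough, allowing for a smaller effect with matched gates.

To limit technical variation, reserve single lots of collagenase, serum and ultrapure LPS. Fix the skin thickness, digestion time and rest after sorting, and record the delay from surgery. Use a plateau LPS dose, typically 10 to 100 ng/ml, and freeze supernatants so each donor's pair runs on one assay plate with a shared control. Choose low-endotoxin collagenase, since overnight exposure can blunt the later LPS response, and check that your CD14 clone is non-blocking.

The arms will still differ in enzyme exposure and culture time. On a few donors, culture digested cells until the emigrants are harvested, and expose some emigrants to collagenase. Adding FOLR2 to the panel would show whether macrophages still enter your gate. Settle any changes before the new donors start, and analyse the earlier ones separately.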